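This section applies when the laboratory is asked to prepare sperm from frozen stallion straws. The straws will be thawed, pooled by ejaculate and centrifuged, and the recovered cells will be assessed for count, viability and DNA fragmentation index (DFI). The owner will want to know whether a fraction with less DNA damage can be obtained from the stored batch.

A quick spin onto 40% iodixanol could wrongly suggest that the batch cannot be improved. In fresh stallion semen, that cushion retains dead and fragmented sperm along with sound ones, while 30% largely divides them. Thawed semen needs its own confirmation.

1. Reserve some thawed sample, because every band must be judged against it.
2. Dilute the rest 1:1 in warm extender and mix with an equal volume of 60% iodixanol. This gives 30%, in which good fresh sperm mostly rise and damaged ones mostly sink.
3. Fill a 15 ml tube with 2 ml each of 40% iodixanol, sample mixture and 20% iodixanol, working upward, so that rising and sinking cells stop apart.
4. Spin at room temperature for 20 minutes at 1,000 × g, then collect every band separately, since thawed cells may settle differently.
5. Compare each band's count, viability and DFI with the reserve to locate the good sperm.

Adopt the 20%/30% interface for these straws only once it shows lower DFI, good viability and enough sperm for the intended use.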